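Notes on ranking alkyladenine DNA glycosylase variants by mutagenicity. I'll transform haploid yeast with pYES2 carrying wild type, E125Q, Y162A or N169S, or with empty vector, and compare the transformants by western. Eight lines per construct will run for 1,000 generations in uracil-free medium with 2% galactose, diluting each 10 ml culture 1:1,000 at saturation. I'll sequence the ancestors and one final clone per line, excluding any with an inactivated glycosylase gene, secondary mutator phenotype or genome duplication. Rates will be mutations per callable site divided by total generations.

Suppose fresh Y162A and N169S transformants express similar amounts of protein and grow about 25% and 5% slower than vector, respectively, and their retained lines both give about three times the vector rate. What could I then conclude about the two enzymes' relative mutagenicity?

Equal rates would suggest equal mutagenicity if both sets of lines carried equal amounts of enzyme throughout. The western establishes that only for fresh transformants, so I need to ask whether the match survives 1,000 generations. The generation count itself seems sound, since regrowth after a 1:1,000 dilution takes about ten doublings whatever the growth rate.

Selection does not cancel, though. Each transfer carries roughly a million cells, so fitter variants compete efficiently. A Y162A cell that sheds its burden grows up to a third faster, and could rise from one in 100,000 to dominate in roughly 50–100 generations. The equivalent N169S cell gains only about 5% and would need several hundred. Escape is also easy, because pYES2 is a 2-micron plasmid whose copy number varies between cells, and uracil selection requires only enough copies to supply URA3. Host changes that weaken expression from the GAL1 promoter offer another route.

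Neither route inactivates the glycosylase gene, creates a mutator or duplicates the genome, so those lines would pass the exclusions. Indeed, requiring an intact gene would tend to retain the Y162A lines that found some other way to reduce its effects. Their mutation counts would then average a short period at full expression with a long period at reduced expression, while N169S would probably spend longer near its starting dose.

I could conclude only that the retained lines accumulated mutations at similar average rates, which does not show that the enzymes are equally mutagenic. Y162A is probably underestimated more and may well be the stronger mutator, although toxicity alone cannot prove that. I would compare protein, plasmid copy number and growth in early and final samples. For the ranking, I would use short fluctuation assays, such as canavanine resistance, on freshly induced transformants with verified matching expression.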